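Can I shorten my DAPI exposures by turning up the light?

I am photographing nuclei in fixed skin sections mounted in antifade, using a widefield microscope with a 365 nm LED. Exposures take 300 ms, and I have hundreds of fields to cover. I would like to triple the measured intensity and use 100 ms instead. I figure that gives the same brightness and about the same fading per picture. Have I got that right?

Bleaching at equal photon counts depends on how steeply fading rises with power compared with signal. That needs care in two-photon imaging, where the exponents vary by dye and the often assumed cube can overstate DAPI fading. Your 365 nm LED, however, excites by one-photon absorption. At ordinary widefield intensities, both signal and bleaching are approximately proportional to intensity multiplied by time. Three times the light for a third as long therefore gives about the same picture and the same fading. Go ahead with 100 ms, and switch the LED off between exposures.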